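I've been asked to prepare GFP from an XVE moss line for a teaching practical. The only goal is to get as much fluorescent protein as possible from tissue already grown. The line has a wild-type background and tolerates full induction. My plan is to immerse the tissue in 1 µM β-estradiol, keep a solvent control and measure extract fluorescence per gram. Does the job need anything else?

Let me think about what the dose has to accomplish. I would worry about starting this high if I were restoring a missing developmental gene and asking which processes return first. In that kind of work, several states can fit below 1 nM, and a twofold change can move the plant from one to another. I would need a fine series at the bottom, scored by phenotype.

But I have only been asked for yield. There is no missing function to restore, and any intermediate expression level I skip is one I would have discarded anyway. The line tolerates full induction, so I have no reason to hold it back for its health either.

With a day's immersion, reporter transcripts keep climbing from 1 nM to about 1 µM, which puts my planned dose in the right place. An ordinary broad series would be enough if I later wanted to optimize it. Sub-nanomolar flasks would just use up tissue.

I'll induce at 1 µM, match the solvent in the control, subtract its background fluorescence and prepare the extract as usual.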